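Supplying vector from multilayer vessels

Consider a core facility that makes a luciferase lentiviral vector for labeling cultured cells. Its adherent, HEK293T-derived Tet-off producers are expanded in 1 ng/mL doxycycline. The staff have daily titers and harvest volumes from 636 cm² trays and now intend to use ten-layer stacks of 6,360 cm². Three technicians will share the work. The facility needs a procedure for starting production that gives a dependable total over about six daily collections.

Production should be started by exchanging the medium, with no rinse in between. Washing out a repressing drug seems prudent, but at this low concentration it is unnecessary, and it tends to leave the facility with less vector and greater differences between batches. The probable cause is that 293T cells are easily loosened, to a degree that varies with the technician, and a failing layer ends the harvests early.

Ordinary dilution clears most of the drug:

Residual concentration = initial concentration × retained volume / (retained volume + fresh volume).

A stack that retains 30 mL and receives 1,400 mL therefore contains about 0.02 ng/mL, excluding drug held in cells. Each later feed lowers this further.

1. Plate about 20,000 cells/cm² without poly-L-lysine, and culture for 96 hours in doxycycline.
2. Pour off the spent medium gently.
3. Go directly to a slow fill with warm, doxycycline-free complete medium, using 0.16–0.24 mL/cm², or about 1,000–1,500 mL per stack.
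4. Distribute the liquid evenly among the layers and incubate.
5. Replace the medium after 24 hours, discarding what comes out.
6. Take the first harvest at 48 hours, refeed, and repeat daily until cell loss is substantial.

Count detached cells and determine infectious titer at every collection. Compare replicate vessels by cumulative yield per area, which is the sum of (titer × harvest volume) / growth area. This quantity is not misled by a brief early peak, and it reveals whether a larger fill merely dilutes the vector. Confirm it at full scale, where yields per area may be around a quarter lower than in trays.

The recommendation rests on limited evidence, and detachment may not explain the whole effect. A direct comparison with washed vessels is warranted for a different line, much higher doxycycline, a process using only early harvests, or late induction in an undamaged layer.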